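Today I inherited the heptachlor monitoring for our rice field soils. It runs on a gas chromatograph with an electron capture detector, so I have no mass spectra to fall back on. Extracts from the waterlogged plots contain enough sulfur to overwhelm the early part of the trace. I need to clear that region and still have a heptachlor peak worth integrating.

I will order coarse copper, 10–40 mesh. Rejecting copper because it attacks heptachlor would mean judging granules by fine powder, and changing detectors does not change that chemistry. I expect to retain over four-fifths in solvent, while tetrabutylammonium sulfite would add labor without being gentler overall.

After concentrated hydrochloric acid, the granules get three rinses each of ultrapure water, methanol and dichloromethane. I will add portions until they stay shiny, then refrigerate overnight. Performance in soil extracts and at trace levels is unproven, so I will first compare treated and untreated spikes at my working concentration.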